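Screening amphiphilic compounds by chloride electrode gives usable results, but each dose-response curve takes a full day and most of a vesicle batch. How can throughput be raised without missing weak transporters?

Move the first pass to a fluorescence assay in 96-well plates, and keep the electrode for confirming hits. I'd use HPTS, which is sensitive and needs very little lipid.

1. Prepare 200 nm POPC vesicles containing 1 mM HPTS in 100 mM NaCl and 10 mM HEPES, pH 7. Use 200 µL per well at 0.1 mM lipid.
2. Screen from DMSO stocks in duplicate at 0.1, 1 and 10 mol%, keeping DMSO at or below 1%. Include solvent blanks and a known weak carrier on every plate.
3. Add 5 mM NaOH, read for 15 to 30 minutes, then lyse to normalise. Keep anything three standard deviations above the blank.
4. Repeat with a protonophore such as FCCP, at a dose that does little alone, to reveal chloride transporters limited by proton movement.
5. Check hits for carboxyfluorescein leakage, since amphiphiles can simply damage membranes, and run full curves only on those that pass.

Lucigenin is the better choice if your compounds are basic enough to shift the internal pH themselves. Without a plate reader, run the electrode in a smaller volume at one high loading, and rank by efflux at five minutes, retesting negatives for longer.

Before discarding very lipophilic compounds, try premixing them with the lipid, because poor delivery looks just like weak transport. If you use aqueous stocks, retest negatives from DMSO, since some self-associating amphiphiles look inactive by electrode when added from plain water. Mostly aqueous stocks can work, though, so compare solvents in your own assay, and report stock solvent and concentration.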